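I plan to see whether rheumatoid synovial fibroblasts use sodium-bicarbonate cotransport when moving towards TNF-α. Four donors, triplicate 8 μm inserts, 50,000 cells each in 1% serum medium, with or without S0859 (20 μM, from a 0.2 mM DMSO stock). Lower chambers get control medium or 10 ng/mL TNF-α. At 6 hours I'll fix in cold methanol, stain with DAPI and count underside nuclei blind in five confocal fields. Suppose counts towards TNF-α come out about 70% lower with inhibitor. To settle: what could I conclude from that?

I'll start with what this assay assumes. It was developed for fast-moving leukocytes and relies on healthy cells deforming through pores. Synovial fibroblasts can cross 8 μm pores, but they must first attach, spread and pull, so a six-hour count is sensitive to anything that delays those steps. Will mine be fit to do that?

Getting 20 μM from a 0.2 mM stock is a tenfold dilution, which puts my treated cells in 10% DMSO. That is about 1.4 M, the concentration used in freezing medium and roughly a hundred times a usual vehicle level. Over six hours at 37 °C in low serum, I'd expect osmotic stress, disrupted actin, poor attachment and some death. Even if I dose only the insert, diffusion into the lower well would still leave a few percent. That could easily account for a 70% drop, and counting underside nuclei wouldn't reveal why cells were missing.

I also wonder about specificity, since S0859 inhibits lactate transport too, but that only matters once the solvent is dealt with.

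So I couldn't conclude anything about bicarbonate cotransport, and my likeliest explanation would be DMSO injury. A matched 10% vehicle would probably suppress migration too much to rescue the comparison. I'd make a 20 mM stock, use 0.1% DMSO in every arm, and check attachment and viability at six hours in bicarbonate-buffered medium. I'd then compare inhibition with and without TNF-α to separate general motility from the TNF response, and confirm any remaining effect by knocking down a candidate transporter such as NBCn1.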